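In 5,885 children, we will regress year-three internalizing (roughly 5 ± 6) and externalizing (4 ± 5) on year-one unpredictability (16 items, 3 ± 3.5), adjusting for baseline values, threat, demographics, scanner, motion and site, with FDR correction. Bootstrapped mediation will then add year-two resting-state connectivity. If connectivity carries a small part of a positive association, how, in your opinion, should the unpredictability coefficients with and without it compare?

I start from the arithmetic of linear mediation: with the same children and covariates, the coefficient without connectivity equals the coefficient with it plus the indirect effect. A small positive indirect effect therefore means a small drop.

For scale, I imagine a standardized total association of roughly 0.08 after baseline adjustment. That is about 0.14 internalizing points or 0.11 externalizing points per unpredictability point, with standard errors near 0.02. If each path through connectivity were roughly 0.04, their product would be 0.0016, about 2% of the total. The drop would be much smaller than the coefficient's standard error, yet could still be detectable because the two estimates share nearly all their noise.

I wonder whether the scales run out of room, since standard deviations exceeding the means imply many scores near zero. That can compress slopes and warrants robust errors, but it affects both models similarly and is unlikely to reverse their order. I also note that losing children with unusable scans could move the coefficient more than mediation does, although fitting both models to the same children removes that concern.

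I would expect the unpredictability coefficients to stay positive and become only slightly smaller with connectivity included, for example from 0.140 to 0.137 for internalizing and from 0.110 to 0.108 for externalizing. They may look identical at two decimal places, and their significance should barely change. I would judge the difference by the bootstrapped indirect effect and describe it as consistent with slight partial mediation.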